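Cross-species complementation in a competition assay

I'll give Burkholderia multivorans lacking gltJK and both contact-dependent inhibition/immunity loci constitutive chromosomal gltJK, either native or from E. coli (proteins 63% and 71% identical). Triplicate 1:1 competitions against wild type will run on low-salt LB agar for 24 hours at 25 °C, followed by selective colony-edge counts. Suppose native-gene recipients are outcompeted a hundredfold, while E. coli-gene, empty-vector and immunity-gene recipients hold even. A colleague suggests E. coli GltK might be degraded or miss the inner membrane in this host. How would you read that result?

Your controls establish a good deal. The native genes restore sensitivity, the empty vector shows that it depends on gltJK, and protection by the immunity gene ties the hundredfold loss to contact-dependent inhibition. If a conclusion of species specificity later proved wrong, the unseen step would be production and assembly of the E. coli proteins, because an absent protein and an incompatible one both look like empty vector.

How likely is that here? Constitutive expression removes dependence on E. coli regulation, and the native construct shows that the expression arrangement works. Both organisms are proteobacteria with conserved machinery for inserting inner membrane proteins, which recognizes hydrophobic helices rather than species-specific sequences. You are also supplying GltJ and GltK together, so each has its own partner, and 25 °C is generally kind to folding. Expression might be somewhat lower, but it would probably have to fall severely to erase a hundredfold effect, since a modest shortfall should leave partial inhibition. Your colleague's explanation is possible, but nothing in these results favours it.

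By contrast, 63% and 71% identity means that about a third of the residues differ. That is close enough to preserve the fold and membrane insertion, while leaving ample room to alter a surface recognized by the incoming effector.

I'd read the result as a species-specific requirement: B. multivorans GltJK supports inhibition, while the E. coli pair most likely reaches the membrane but cannot substitute. The experiment doesn't tell you which subunit matters or demonstrate direct binding. Run it as planned. If you want to state membrane localization as a fact, blot membrane fractions for tagged versions alongside the native proteins; I'd expect E. coli GltK to be there.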